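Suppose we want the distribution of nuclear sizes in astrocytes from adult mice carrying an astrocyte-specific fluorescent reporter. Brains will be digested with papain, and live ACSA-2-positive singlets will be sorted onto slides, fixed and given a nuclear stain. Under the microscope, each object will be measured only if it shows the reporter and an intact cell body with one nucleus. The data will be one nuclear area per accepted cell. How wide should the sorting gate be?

Start from how each kind of measurement is formed. For pooled RNA, the reading for a gene is proportional to A + X, where A is the amount made by the collected astrocytes and X is everything else in the tube. The instrument cannot separate the two. In papain-dissociated adult mouse brain, including ACSA-2-intermediate events raises neuronal and endothelial markers, even with immune and oligodendrocyte exclusions. That is why bulk RNA-seq calls for high cells only.

Now form the imaging result. Give each object a weight w, equal to 1 if it passes the reporter and shape criteria and 0 otherwise. With nuclear area a, the mean is sum(w × a) / sum(w). A rejected object adds nothing to either sum, and nothing to the histogram.

The identity of the intermediate events is unknown, but this result does not depend on it. Any that are debris or other cell types receive zero weight. Any that are intact astrocytes belong in the distribution, and stray RNA does not enter an area measurement.

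Use the ordinary broad positive gate, and apply the same scoring criteria to every slide.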